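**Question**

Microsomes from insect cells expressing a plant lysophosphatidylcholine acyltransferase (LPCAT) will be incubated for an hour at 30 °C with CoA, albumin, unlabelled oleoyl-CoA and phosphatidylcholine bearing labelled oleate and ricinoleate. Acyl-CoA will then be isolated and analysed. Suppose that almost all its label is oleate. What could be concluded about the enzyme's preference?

**Model answer**

The products spend a long time in crude biological material before measurement. Such material retains its enzymes, so what is measured is only what has survived them. Likewise, thawed, unfixed brain digests itself during warm staining, and then appears to contain few neurons.

Here insect thioesterases might destroy one acyl-CoA preferentially, making a good substrate look poor. No preference can yet be inferred.

In yeast microsomes, ricinoleoyl-CoA is hydrolysed roughly five times faster than oleoyl-CoA, and only the latter is well protected by albumin. Released ricinoleate ends up almost entirely as free acid, even with an unlabelled trap. For insect cells this is a suspicion, to be tested by incubating each ester with control microsomes at the working albumin concentration.

Repeat the assay keeping both extraction phases and the protein. For each chain, add free acid to acyl-CoA and subtract the empty-vector value. Include the CoA scavenger DTNB, in excess over free thiols, in a further tube. It should suppress release through CoA, whereas phospholipase release should persist.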